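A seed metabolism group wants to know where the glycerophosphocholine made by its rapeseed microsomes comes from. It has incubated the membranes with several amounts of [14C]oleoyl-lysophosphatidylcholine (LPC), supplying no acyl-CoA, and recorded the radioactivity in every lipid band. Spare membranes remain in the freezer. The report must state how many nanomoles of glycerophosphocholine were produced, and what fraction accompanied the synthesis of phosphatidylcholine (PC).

Start with the substrate. Each tube holds A nmol of added LPC and E nmol of native LPC. When A greatly exceeds E, free fatty acid can displace PC as the major product, so the tube with most counts may mislead. Measure E in the spare membranes by TLC and gas chromatography, since safflower's 14 nmol/mg or so may not transfer. Use incubations where A is near E, repeating them if none qualifies. The dose effect rests on slight evidence, so examine it across the series.

If the two pools mix and react alike, their specific activity is S = stock value × A/(A + E).

Hydrolysis turns one LPC into one fatty acid and one glycerophosphocholine. Fatty acid radioactivity, H, thus represents H/S nmol.

Transacylation turns two LPC into one PC and one glycerophosphocholine. Some PC probably continues to diacylglycerol, so their combined radioactivity, T, represents T/(2S) nmol.

It follows that glycerophosphocholine totals (T/2 + H)/S, and transacylation supplies the fraction (T/2)/(T/2 + H). Dilution cancels from that fraction, but distortion from overdosing remains.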